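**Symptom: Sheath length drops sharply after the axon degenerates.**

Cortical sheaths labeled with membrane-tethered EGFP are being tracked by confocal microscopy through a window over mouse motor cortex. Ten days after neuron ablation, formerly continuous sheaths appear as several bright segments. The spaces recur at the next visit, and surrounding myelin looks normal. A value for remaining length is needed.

**Possible cause:** Thin membrane may still span the spaces, below confocal sensitivity. Subtracting them probably inflates myelin loss.

**Remedy:** Switch to two-photon excitation at 920 nm for all sessions, setting detection on sheaths already lacking axons. Measure bright segments together with their faint bridges. Discount only end shortening and gaps above about 1.5 µm that stay empty in individual slices at high contrast. Label confocal-only values as probable lower bounds.

**Verification:** The error's size is unknown. Estimate it by imaging affected and normal sheaths in both modes back to back.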